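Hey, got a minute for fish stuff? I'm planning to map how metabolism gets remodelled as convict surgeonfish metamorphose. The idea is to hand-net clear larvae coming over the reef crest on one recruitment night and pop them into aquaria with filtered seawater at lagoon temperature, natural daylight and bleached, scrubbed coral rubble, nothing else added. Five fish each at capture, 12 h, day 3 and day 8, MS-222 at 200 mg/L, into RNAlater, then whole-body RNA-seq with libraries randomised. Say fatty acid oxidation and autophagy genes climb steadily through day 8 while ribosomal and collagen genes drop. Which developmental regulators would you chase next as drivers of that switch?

Bleached rubble and filtered seawater leave those fish nothing to eat. Convict surgeonfish start grazing algae within the first few days of settling, so by day 8 yours would be starving. Handling stress alone might mostly affect the early samples, but food deprivation deepens with time, exactly in step with development. Rising fat oxidation and autophagy with falling ribosomal and collagen transcripts is just what fasting produces. Metamorphosis may include a brief natural reliance on reserves, but this design can't separate that from the effect of an empty tank.

So I wouldn't chase regulators from that result. You'd probably land on PPARα, FOXO and reduced mTOR signalling, all of which hunger would explain.

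Give them rubble with live algal turf, replace it regularly, and record gut contents, weight and length. Run replicate fed and unfed tanks, and add wild juveniles of matching stage if you can. If the switch persists in fed, growing fish, thyroid hormone signalling, through its receptors, the deiodinases and klf9, is where I'd look first.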